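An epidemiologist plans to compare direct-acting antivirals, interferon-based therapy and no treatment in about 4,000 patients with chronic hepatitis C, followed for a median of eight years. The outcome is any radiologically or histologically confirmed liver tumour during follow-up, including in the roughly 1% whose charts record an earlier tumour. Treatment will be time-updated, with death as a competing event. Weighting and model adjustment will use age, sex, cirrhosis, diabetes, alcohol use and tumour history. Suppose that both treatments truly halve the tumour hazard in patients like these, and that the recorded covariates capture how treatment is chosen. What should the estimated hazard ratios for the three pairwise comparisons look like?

My first question is whether the patients with earlier tumours could distort the comparison. There are only about 40, but recurrence is common. If roughly half recurred, against perhaps 200 first tumours, they would supply around a tenth of the events. That could matter if they clustered in one treatment group unnoticed. Here, though, tumour history enters both the weights and the model, and the recorded covariates are assumed to capture treatment choice. Both treatments also halve the hazard in this population, so I have no reason to expect recurrences to pull towards a different effect. A large distortion would require extreme weights or a badly misspecified history effect, and excluding these patients should change little.

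I also wonder about death as a competing event. A cause-specific model estimates the hazard that is said to be halved. A subdistribution model could differ somewhat if treatment prolongs survival, but mortality differences would need to be large to alter the overall pattern. Time-updating treatment already prevents the wait for therapy from being credited as protection.

I would therefore expect adjusted hazard ratios of about 0.5 for direct-acting antivirals versus no treatment, about 0.5 for interferon versus no treatment, and about 1.0 for direct-acting antivirals versus interferon. Sampling error will move the estimates around those values, and the comparison between treatments will probably be the least precise, but including the 1% with earlier tumours should not materially shift them.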